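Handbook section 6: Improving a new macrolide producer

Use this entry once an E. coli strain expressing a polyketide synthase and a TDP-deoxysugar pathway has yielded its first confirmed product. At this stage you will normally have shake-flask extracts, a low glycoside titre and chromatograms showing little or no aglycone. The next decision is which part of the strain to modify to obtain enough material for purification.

1. Culture the producer beside an otherwise identical strain without sugar genes. Those genes can sharply reduce polyketide output, so an absent aglycone peak cannot establish that sugar supply is adequate.
2. Divide the producer's molar glycoside plus aglycone by the control's molar aglycone. Use individual calibrations and recoveries, since the compounds behave differently. A ratio far below one puts sugar metabolism first, while one near unity favours synthase work.
3. For a low ratio, inactivate whichever of rmlC, wecDE and vioAB are present, because they drain TDP-4-keto-6-deoxy-D-glucose. Preserve rmlA and rmlB, which supply it. This is the main step and can give tenfold or more despite complete conversion.
4. Make the assay span 0.5 to 30 times the parent titre, or 100 times for stacked changes, to avoid saturation.
5. Try extra sugar gene copies after the deletions. Lowering copy number to ease burden can cost titre.
6. Improve the synthase last, as its gains are usually smaller.
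7. Confirm each change by absolute glycoside titre against its parent in biological triplicate, and recalculate the ratio. These expectations rest on narrow evidence.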